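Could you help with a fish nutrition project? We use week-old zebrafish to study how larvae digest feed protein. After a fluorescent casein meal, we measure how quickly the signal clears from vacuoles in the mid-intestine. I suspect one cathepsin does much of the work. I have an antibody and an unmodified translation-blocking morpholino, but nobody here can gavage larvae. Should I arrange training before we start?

You can start without it. The cells that collect your casein also collect morpholino from swallowed water, and despite the endosomal route, enough reaches the RNA to give partial knockdown. You need no conjugate either, while injecting eggs would leave little activity at this age.

Begin bathing larvae at 6 dpf in 20 µM oligo, which takes 100 nmol for a 5 ml dish. Set up a sibling dish with control oligo. Ordinarily you would offer the meal after 24 hours, but allow about 48 if your cathepsin turns over slowly. Keep morpholino present during both feeding and clearance.

Identify the uptake segment in spare larvae by soaking them for two hours in 10 mg/ml horseradish peroxidase and staining histochemically. Measure antibody signal and casein clearance there alone, since neighbouring tissue would dilute the effect.

Support for this approach is still slim, so establish how far your protein falls across several doses and repeat with an independent oligo. Check intake and transit with microsphere-labelled food. If clearance stays normal, leftover enzyme may suffice, and you will need a mutant.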